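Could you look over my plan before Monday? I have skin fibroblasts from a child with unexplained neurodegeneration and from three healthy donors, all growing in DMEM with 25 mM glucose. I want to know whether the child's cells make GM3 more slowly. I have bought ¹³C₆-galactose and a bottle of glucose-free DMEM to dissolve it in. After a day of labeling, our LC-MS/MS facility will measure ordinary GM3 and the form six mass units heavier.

Leave that bottle closed. Add 2.5 mM tracer to your usual 25 mM glucose medium, without starving the cells. Although removing glucose ought to reduce tracer dilution, both glucose-free and low-glucose media reportedly label much worse, possibly because synthesis slows. The evidence is only qualitative, so you can check with 24 hours at 0, 5 and 25 mM glucose, holding tracer constant.

Also ask the facility for M+12, and add it to M+6. Cells convert labeled UDP-galactose into UDP-glucose, so M+6 alone misses over two thirds of labeled GM3.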